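Several tests are little better than one if a single fault can defeat them all.

In mice making a long proline-arginine repeat protein, antibodies to its tag and to its repeat can both leave tissue sections blank, although denatured extracts contain it. Both stains need an accessible target, and the protein possibly folds so that neither finds one.

Chromatin immunoprecipitation locates a protein on DNA by crosslinking it and retrieving it with antibodies. It can miss sites near transcription starts, possibly because other machinery is in the way, and a second survey on that principle tends to miss them too.

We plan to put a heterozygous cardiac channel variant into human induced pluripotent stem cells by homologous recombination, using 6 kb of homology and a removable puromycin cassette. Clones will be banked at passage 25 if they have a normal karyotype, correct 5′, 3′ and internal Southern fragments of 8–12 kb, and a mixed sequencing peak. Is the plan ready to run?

Every sequence-level check here is local, so an error larger than its window would pass throughout.

| Case | Agreeing tests | Common limit | False verdict |
|---|---|---|---|
| Repeat protein | Two stains | Accessible target | Protein absent |
| DNA binding | Two surveys | Crosslinking and antibodies | Site empty |
| Stem cells | Blots and sequencing | Short window | Allele replaced |

In mice, targeting can duplicate tens of kilobases, leaving a normal copy beside the mutant one. The other chromosome supplies a normal band and base anyway, and a karyotype is too coarse to help. Suspect the same in these cells, where you would undercount normal copies.

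The plan needs one addition, because those results cannot prove replacement. Cultured cells cannot be bred to homozygosity, so measure dosage by digital PCR near the variant. Copy number is 2 × (target/reference in the clone) ÷ (target/reference in the parental line). Bank clones with two copies, normal and mutant at 1:1, and reject those with three at 2:1.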